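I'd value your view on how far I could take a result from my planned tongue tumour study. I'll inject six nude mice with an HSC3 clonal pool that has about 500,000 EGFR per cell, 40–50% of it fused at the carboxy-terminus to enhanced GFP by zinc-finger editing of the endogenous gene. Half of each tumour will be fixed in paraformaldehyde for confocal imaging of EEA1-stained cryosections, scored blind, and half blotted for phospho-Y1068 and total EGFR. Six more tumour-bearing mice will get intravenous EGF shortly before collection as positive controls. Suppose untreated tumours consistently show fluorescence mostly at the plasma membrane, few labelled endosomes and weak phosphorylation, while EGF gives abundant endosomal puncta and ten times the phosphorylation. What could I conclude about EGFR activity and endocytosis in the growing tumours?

Your imaging follows only the tagged receptors, so I would first ask whether GFP keeps them quiet at the surface. That would require a substantial defect in activation or uptake. Carboxy-terminal GFP fusions generally preserve both, endogenous editing avoids added overexpression, and your EGF control shows that these receptors internalise in the tumour itself. The untagged half also contributes to the weak phosphorylation on your blot, where you can compare the two bands directly. The tag is an unlikely explanation.

Loss of phosphate or endosomal fluorescence during processing is similarly unconvincing, since identically handled EGF-treated tumours retain both.

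The remaining limit is that a section shows where receptors reside, rather than how fast they move. With 500,000 per cell, just 1–2% is 5,000–10,000 receptors. A pool that size could signal, internalise and be recycled or degraded while producing few visible puncta beside a bright plasma membrane.

You could conclude that most EGFR in these growing tumours is at the surface and not phosphorylated at Y1068, with only a small activated and endosomal pool at any moment, and that the receptors remain capable of responding and internalising. Basal phosphorylation is a tenth of the stimulated level, so roughly 10% is an upper bound on the fraction phosphorylated at that site, and the true fraction is lower if injected EGF reaches only some receptors. Limited ligand availability is the likeliest explanation. You could not conclude that the active receptors fail to undergo endocytosis or that growth is independent of EGFR. Testing the latter would take an EGFR inhibitor arm, with downstream signalling and tumour growth as readouts.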